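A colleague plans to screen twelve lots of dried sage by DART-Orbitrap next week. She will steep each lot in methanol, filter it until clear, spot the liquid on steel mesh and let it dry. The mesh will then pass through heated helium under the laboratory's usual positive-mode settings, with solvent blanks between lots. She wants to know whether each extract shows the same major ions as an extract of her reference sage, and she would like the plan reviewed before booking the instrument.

A DART spectrum can contain ions from earlier samples when those samples have left material in the interface. This happens when untreated solids are exposed bare to the hot gas. Dried leaves suffer heat damage and shed particles, powders contaminate the inlet, and tablets can crack and leave carryover. Such samples belong inside a folded filter-paper cone, clamped shut with its tip on the gas axis.

Dried sage would call for that precaution if the leaf itself were going into the gas. In this plan, however, the leaf stays behind on the filter. Only a clear extract dried on mesh reaches the source, so there is no tissue to scorch or crumble, and no cone is needed. Adding one would mean extra handling and could cost signal.

The work can follow the ordinary sequence.

1. Extract the reference and all twelve lots with the same ratio of leaf to methanol and the same steeping time.
2. Filter each extract until clear, and take methanol alone through the same steps to make the blank.
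3. Spot equal volumes on clean mesh, keeping the spots well apart, and let them dry completely.
4. Align the mesh with the gas stream and load the usual positive-mode settings.
5. Acquire a blank, the reference and then the lots, keeping the planned blanks between them.
6. Set aside ions that belong to the blank, and compare the accurate masses and relative intensities of the remaining major ions with those of the reference.

Because the reference receives the same treatment as the lots, this comparison answers the question she is asking. The plan is sound, and she should book the instrument and run the extracts on open mesh as written.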